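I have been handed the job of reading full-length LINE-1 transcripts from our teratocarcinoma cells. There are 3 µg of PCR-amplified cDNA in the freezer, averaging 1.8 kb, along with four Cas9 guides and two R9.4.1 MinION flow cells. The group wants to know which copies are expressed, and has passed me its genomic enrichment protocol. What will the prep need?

That protocol's phosphatase won't be enough. My short molecules carry abundant 3′ hydroxyls, which apparently still ligate to adapters, so over half my pores would probably show adapter. I'll first block 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. After inactivation (75 °C, 20 minutes) and bead purification, I'll dephosphorylate and cut. Digesting bound Cas9 with thermolabile protease, inactivated before tailing, should roughly quadruple yield. Evidence is limited, so I'll check that adapter occupancy nearly vanishes.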